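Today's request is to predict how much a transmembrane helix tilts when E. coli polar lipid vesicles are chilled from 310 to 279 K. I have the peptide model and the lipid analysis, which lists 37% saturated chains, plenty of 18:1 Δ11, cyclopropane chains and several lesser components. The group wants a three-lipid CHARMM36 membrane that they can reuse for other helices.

Tilt depends on thickness, and using only the dominant native lipids could make my cold bilayer too ordered and thick. I will hold saturation near 37%, giving PG two cy17:0 cis-9,10 tails to balance the palmitoyl in PE. I will also substitute 18:1 Δ9 for Δ11, because its more central kink offsets the lost chain variety. Reports on this are mixed, so before adding the helix I must check thickness and order against the full composition across my temperature range. If lipid sorting around the helix matters, I will use the full composition throughout.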